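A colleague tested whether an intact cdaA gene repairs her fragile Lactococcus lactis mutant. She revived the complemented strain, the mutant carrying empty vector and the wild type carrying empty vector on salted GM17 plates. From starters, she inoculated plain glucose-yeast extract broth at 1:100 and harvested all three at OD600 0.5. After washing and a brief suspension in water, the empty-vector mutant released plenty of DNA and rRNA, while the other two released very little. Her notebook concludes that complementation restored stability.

Her conclusion is sound. The question for a reviewer is whether anything besides the restored gene could have kept the complemented cells intact. The medium can do so when low-c-di-AMP cells are grown right up to harvest in GM17, heart infusion or broth supplemented with NaCl. That protection persists through washing and could be mistaken for repair.

Here, salted GM17 served only to revive the strains. The cells she tested had grown for several generations in plain glucose-yeast extract broth, which allows the weakness to show. The empty-vector mutant went through the same steps and did lyse. Protection by the medium therefore does not explain her result, and there is no need to redo the experiment in another broth or change how she keeps her stocks.

She should proceed with ordinary replication, using independent transformants, matched cell amounts and equal time in water. The figure should show all three supernatants on one gel, with the growth medium given in the legend. She can report that intact cdaA reduced lysis to a level visually similar to the wild type, keeping the claim qualitative.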